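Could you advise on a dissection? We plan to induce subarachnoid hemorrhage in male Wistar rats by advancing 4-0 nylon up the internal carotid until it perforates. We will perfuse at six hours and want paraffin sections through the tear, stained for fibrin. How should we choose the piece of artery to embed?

Your wound will be made out of sight, by something stiff travelling inside something soft. Where such a channel turns, the tip may carry straight on through the wall, short of its intended target. If that happens in your rats, a block centred on the carotid bifurcation would hold only unbroken artery.

In C57Bl/6 mice, the filament usually appears to exit the proximal intracranial carotid, probably because the vessel bends sharply just inside the skull. The site varies between animals, and for rats this is only a suspicion, so map it first. In a few freshly euthanized rats, perforate with your own nylon and leave it in place. Remove the calvarium, ease the brain from the skull base, and trace the filament from the carotid canal to its exit. Unless that map justifies less, embed everything from the canal's inner opening to beyond the bifurcation, and section from the proximal end.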